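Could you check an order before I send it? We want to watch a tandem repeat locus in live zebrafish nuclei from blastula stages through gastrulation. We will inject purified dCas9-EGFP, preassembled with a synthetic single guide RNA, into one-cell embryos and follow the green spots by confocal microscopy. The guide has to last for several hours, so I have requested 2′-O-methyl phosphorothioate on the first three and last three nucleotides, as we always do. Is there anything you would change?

Order the guide as drafted, with both ends protected. This is an established pattern for Cas9 single guides, and it slows exonuclease attack from either direction while allowing the protein to load.

The choice of end becomes a concern when imaging RNA with dCas13. Those short guides have a direct repeat at one end, which the protein must recognize, and a dye placed there can abolish labeling. Their modifications therefore belong on the free spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d. Your protein is dCas9. Its guide has a different scaffold that tolerates these terminal modifications, so leaving an end bare would give up protection for no reason.

Preassemble the complex and inject at the one-cell stage as planned. Include a non-targeting guide with the same chemistry to show what protein aggregates look like, and adjust the dose for good spot contrast and normal development. Confirm the locus by DNA FISH, then go ahead with the time course.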